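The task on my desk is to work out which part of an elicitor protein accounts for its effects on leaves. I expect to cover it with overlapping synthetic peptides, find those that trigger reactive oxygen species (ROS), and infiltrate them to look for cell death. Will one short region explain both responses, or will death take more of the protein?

A green patch won't settle that. Some SGP1-family segments visibly kill *Nicotiana benthamiana* tissue only as fusions. Whether other elicitors do so remains open, so I'll check mine.

I'll infiltrate the ROS-active peptide at 1, 10 and 50 µM, with intact protein and solvent-matched inactive peptide as controls. If it still doesn't kill, I'll test those very residues on His-tagged maltose-binding protein at 1 µM, next to identically prepared carrier. If just the fusion kills, my death mapping moves to fusions and my ROS work stays with peptides.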